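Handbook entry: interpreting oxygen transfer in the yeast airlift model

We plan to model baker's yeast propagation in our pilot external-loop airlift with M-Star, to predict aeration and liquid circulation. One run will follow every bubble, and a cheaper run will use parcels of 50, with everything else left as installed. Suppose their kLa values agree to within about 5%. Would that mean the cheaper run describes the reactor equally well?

No. Expect that agreement even with the liquid moving at about half the speed.

1. Look up the third-law coupling exponent, n. A parcel of N bubbles exerts N^n times one bubble's force, so at the default of 0.5, fifty bubbles push like seven.

2. Compare time-averaged liquid velocity, because kLa hides the loss. The Higbie kL barely moves while interfacial area grows, probably as slower liquid retains bubbles longer.

3. Repeat the parcel run, changing only n to 1. A clear gain in velocity shows that the exponent was limiting flow. In a pilot airlift, this restores the individually tracked mean velocity almost exactly.

4. Keep parcels small and recheck kLa separately. With n = 1, it runs a few percent low at N = 50 and over a tenth low at 300.

5. Compare with any vessel measurements, since weaker coupling may partly mimic real swarms and individual tracking need not be more realistic.

To replace the individually tracked run, use parcels of 50 with n = 1, and accept them on both velocity and kLa.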